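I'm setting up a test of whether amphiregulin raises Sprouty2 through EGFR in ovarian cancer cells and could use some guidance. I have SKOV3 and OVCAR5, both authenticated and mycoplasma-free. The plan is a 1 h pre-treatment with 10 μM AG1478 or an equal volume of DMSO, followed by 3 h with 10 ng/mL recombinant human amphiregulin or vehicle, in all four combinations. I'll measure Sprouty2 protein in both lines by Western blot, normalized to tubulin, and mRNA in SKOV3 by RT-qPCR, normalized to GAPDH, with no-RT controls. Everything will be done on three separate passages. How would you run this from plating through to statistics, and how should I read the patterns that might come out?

The main interpretive question is inhibitor selectivity. AG1478 inhibits EGFR at far below 10 μM, and at this dose it can affect other kinases, including HER2, which is abundant in SKOV3. To mislead, however, an off-target effect would have to block an induction that bypasses EGFR. That is unlikely over 3 h with amphiregulin, an EGFR-selective ligand, and signaling through EGFR–HER2 dimers still requires EGFR. The inhibitor-only arm will expose baseline effects. Confirmation with roughly 0.3 to 1 μM AG1478 or EGFR knockdown would strengthen the attribution.

The design can therefore run as planned. Cells are plated in six-well dishes to reach about 70% confluence, then serum-starved overnight to lower background ERK activity. AG1478 or matched DMSO, at 0.1% or less, is added for 1 h and left in during stimulation. Parallel wells harvested at 10 to 15 minutes for phospho-EGFR and phospho-ERK confirm activation and blockade. At 3 h, protein and RNA are collected separately. Sprouty2, around 35 kDa and sometimes a doublet, is quantified against tubulin within the linear range, and GAPDH Ct values are checked for stability. Log-transformed protein ratios and ΔCt values are analyzed for each line by two-way ANOVA with passage as a block. The key test is the ligand-by-inhibitor interaction, reported with its confidence interval.

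The likeliest result is a rise in Sprouty2 that AG1478 largely abolishes, supporting EGFR dependence. A matching mRNA rise in SKOV3 indicates regulation of transcript abundance, while mRNA alone suggests protein lag and calls for a 6 h sample. Protein alone suggests an earlier mRNA peak or post-transcriptional control. A fall with inhibitor alone is consistent with basal EGFR signaling. Persistent induction suggests another route only if receptor blockade is verified, and no induction with weak phospho-ERK calls for more amphiregulin, up to about 100 ng/mL.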